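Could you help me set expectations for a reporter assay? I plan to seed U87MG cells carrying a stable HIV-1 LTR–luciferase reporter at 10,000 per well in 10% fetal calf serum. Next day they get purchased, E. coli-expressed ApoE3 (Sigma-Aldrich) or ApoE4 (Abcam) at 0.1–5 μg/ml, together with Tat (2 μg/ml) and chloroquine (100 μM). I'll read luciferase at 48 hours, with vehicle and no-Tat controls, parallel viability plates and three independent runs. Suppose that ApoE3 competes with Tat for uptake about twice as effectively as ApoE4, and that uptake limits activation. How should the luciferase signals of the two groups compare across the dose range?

Tat enters cells through heparan sulfate proteoglycans and LRP1, both of which also bind ApoE. Chloroquine helps internalised Tat escape degradation and activate the LTR, so when uptake is limiting, competition lowers luciferase.

Proteins made in E. coli by different suppliers could carry unequal endotoxin, which can stimulate the LTR through NF-κB. At typical purchased purity, however, your top dose would deliver roughly a nanogram per millilitre or less. Any effect should be small beside Tat transactivation, and would show in no-Tat wells containing ApoE.

Expect both signals to fall with dose, with ApoE3 below ApoE4 and needing about half the concentration for equal inhibition. At 0.1 μg/ml, roughly 3 nM, both will probably be close to Tat alone, separating as competition becomes appreciable. With simple competition and a proportional reporter, a dose leaving 50% of the Tat-dependent signal with ApoE3 leaves about 67% with ApoE4. The signal ratio approaches twofold only under strong inhibition, which 5 μg/ml may or may not reach.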